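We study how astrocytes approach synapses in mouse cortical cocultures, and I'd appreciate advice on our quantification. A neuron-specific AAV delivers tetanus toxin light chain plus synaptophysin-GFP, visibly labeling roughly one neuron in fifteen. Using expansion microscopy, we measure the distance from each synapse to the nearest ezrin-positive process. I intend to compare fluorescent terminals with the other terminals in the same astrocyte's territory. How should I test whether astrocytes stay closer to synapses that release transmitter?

You need an additional set of cocultures. Some of those other terminals probably belong to weakly transduced neurons that make enough toxin to cleave VAMP2 but too little GFP to detect. No intensity gate can find them, and counting them as active shrinks any difference in distance.

Give sister cocultures either your current AAV or a matched one carrying only synaptophysin-GFP, on the same day and with comparably sparse labeling. Measure distances only at definite GFP-positive terminals in both conditions, excluding contacts onto GFP-expressing neurons. Average by coverslip and fit distance against virus, with preparation as a block.

Verify the block with depolarization-evoked FM uptake. Then stain spare coverslips for bassoon and intact VAMP2, choosing terminals without viewing VAMP2. Find the proportion lacking it among nonfluorescent terminals in toxin cultures (q), fluorescent ones there (s), and toxin-free terminals (b). About (q − b)/(s − b) of your intended controls are silenced. Measure this yourself, because the existing evidence is only qualitative.

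If that fraction is small, your within-territory comparison remains useful. The between-culture comparison alone cannot establish a local effect, so record network activity in both conditions.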